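How can something pass inspection and still fail to work?

Tiny channels cast in a water-softening polymer and cellulose film copy their mold faithfully. Soaking and heat sealing then take away half or more of their depth. An engineer who measures them before sealing will expect far more flow than the finished device delivers.

In cells with faulty mitochondrial ribosomes, the respiratory enzyme complex IV is often judged by one subunit, MT-CO2. That subunit can stay normal, possibly because it is long-lived, while its partners and the enzyme's activity decline. A deficient complex then looks healthy.

Both measurements are accurate, but each stops short of something that function requires.

**Exercise**

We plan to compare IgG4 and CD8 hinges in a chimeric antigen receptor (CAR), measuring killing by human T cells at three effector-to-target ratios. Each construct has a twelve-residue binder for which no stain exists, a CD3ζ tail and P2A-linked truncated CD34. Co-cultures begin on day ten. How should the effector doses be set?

**Solution**

The tempting count is CD34. Like the unsealed channel, it records an early success, here transduction. Like MT-CO2, it is one protein speaking for another, although the cases needn't share a mechanism. If either CAR fails to accumulate, we will overestimate its effectors and mistake an expression failure for a hinge effect. This can happen to just one of two close relatives despite good CD34 staining. Its cause and frequency are unknown.

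Detect the CAR itself before setting doses. Around day five, lyse about five million cells per construct, alongside untransduced cells from the same donor. Run equal protein on a reducing gel and probe for cytoplasmic CD3ζ, starting near 0.2 µg/mL. Find the CAR above the native 16 kDa band, and divide its signal by the loading control and the CD34-positive fraction.

If expression is comparable, dose by CD34-positive counts. If one band is faint, extra cells won't make the comparison fair. Sequence that plasmid and test it without the marker cassette. Should expression and function return, compare both hinges in that format.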